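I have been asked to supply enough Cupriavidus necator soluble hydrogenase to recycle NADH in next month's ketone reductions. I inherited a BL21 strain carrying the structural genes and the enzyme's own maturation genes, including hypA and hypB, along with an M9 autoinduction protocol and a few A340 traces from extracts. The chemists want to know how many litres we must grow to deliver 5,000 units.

The volume depends on units per litre, so I must settle the nickel dose before multiplying anything. BL21 imports nickel poorly, but adding plenty could cost me enzyme activity. In this system 1 µM suffices even without a permease, while 25–100 µM adds nothing or does harm. Yet the IPTG-induced regulatory hydrogenase can improve up to 100 µM, even with a permease. Labs disagree for unknown reasons, so I need our own curve.

I will grow triplicates at 0, 0.3, 1, 5, 25, 100 and 500 µM NiCl2 for 36–40 hours at 22–25°C, recording growth. After lysis under argon with 50 mM succinate, I will measure H2-dependent NAD+ reduction with 5 µM NADH present, and keep the lowest dose giving maximal specific activity.

About 2–3 U/mg would be good. If we need more, the permease HoxN1 should double or triple that. Extra nickel cannot do the same, although it partly compensates when HypA and HypB are missing. Finally, I will divide 5,000 by the units per litre at my chosen dose and allow for purification losses.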